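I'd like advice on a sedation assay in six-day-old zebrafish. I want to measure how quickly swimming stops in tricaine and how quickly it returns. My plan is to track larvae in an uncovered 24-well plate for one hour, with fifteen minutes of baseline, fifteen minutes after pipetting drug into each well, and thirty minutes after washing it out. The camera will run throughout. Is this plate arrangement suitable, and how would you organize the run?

Yes, keep the wells open. I would consider optical adhesive film if you were tracking for several days and replacing evaporated water daily, since larvae on that routine behave less robustly and tire of swimming sooner than sealed ones. Your recording lasts an hour, so little water will evaporate and there is no daily refill cycle. You also need to reach every well during tracking, which film would prevent.

1. Put one larva in each well with the same volume of E3. Let the plate settle in the tracker before starting, so that the baseline is not dominated by handling.

2. Prepare buffered tricaine, a matching vehicle solution and wash medium. Bring them all to the plate's temperature, as a change in temperature or pH can itself alter swimming.

3. Distribute drug and vehicle wells across the plate, so that treatment is not tied to position or pipetting order.

4. Record the fifteen-minute baseline, and check that the tracker is following every larva.

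5. Add equal volumes of drug or vehicle gently down the well walls. Log the time for each well or row, so that onset is measured from the actual addition.

6. After fifteen minutes, wash with several exchanges of fresh medium, keeping the larvae submerged. Wash the vehicle wells identically, and return every well to its starting volume so that imaging conditions match the baseline.

7. Record thirty minutes of recovery. Omit frames in which a hand or pipette blocks the view, and use the vehicle wells to judge how much movement the pipetting provokes.

8. Calculate each larva's time to immobility and time to resumed swimming, using thresholds chosen beforehand. Keep any larvae that have not recovered by the end in the analysis as censored observations.

Go ahead with the uncovered plate, and position it so that you can pipette into every well without moving it.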